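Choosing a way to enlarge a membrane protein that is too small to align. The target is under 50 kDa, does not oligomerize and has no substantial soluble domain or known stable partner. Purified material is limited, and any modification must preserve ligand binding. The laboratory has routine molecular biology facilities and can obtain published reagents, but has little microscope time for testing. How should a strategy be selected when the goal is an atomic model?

Choose the marker most likely to attach rigidly, because added mass only helps alignment if it moves with the target. Without an existing binder or transferable epitope, my default would be a BRIL fusion with continuous helical junctions, bound by the published anti-BRIL Fab BAG2 and an anti-Fab nanobody. This adds about 75 kDa and needs no binder selection, but even well-designed junctions can bend.

1. Check first for a published binder to a folded epitope on the target or a close homolog. A Fab can be used directly, while a nanobody can be enlarged with NabFab or Legobody if its scaffold is compatible. This is preferable to a fusion when ligand binding is retained.
2. Next, look for a same-fold relative with a nanobody bound mainly to one short loop. If the target's loop is similar in length, poorly conserved and functionally dispensable, graft in that segment and its supporting residues, keeping helical register without linkers. Add the nanobody, adapted for NabFab, then NabFab and the anti-Fab nanobody. This can be stiffer than BRIL, but is uncertain outside mitochondrial carriers, so screen it as below. The grafted loop is not native structure.
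3. Otherwise, design six to ten fusions with AlphaFold. Replace a short loop between adjacent helices far from the ligand site, and vary the junctions one residue at a time. Check that the Fab would clear the membrane. Avoid flexible linkers and terminal peptide tags.
4. Screen small cultures by fluorescence size-exclusion chromatography using a cleavable GFP, which needs no purified protein. Keep constructs with a symmetric peak, good thermal stability and a complete shift with Fab.
5. Measure ligand affinity with the Fab bound, alongside wild type. Set the acceptable change beforehand, for example threefold, since a marker can favor one conformation.
6. Purify the best two, add a 1.2–1.5-fold molar excess of Fab and nanobody, and repeat size exclusion. Freeze at about 2–5 mg/mL in detergent with saturating ligand.
7. Collect 500–1,000 movies of each. Commit to a full dataset when 2D classes show varied views with both a sharp Fab and transmembrane helices. A sharp Fab beside a blur usually means a flexible junction.

If no loop tolerates insertion, try extending a terminal helix directly into BRIL, accepting a greater risk of flexing. If fusions impair binding or the protein is a beta barrel, select nanobodies from a synthetic library instead. That leaves the target unmodified, but typically costs months and around a milligram of protein.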